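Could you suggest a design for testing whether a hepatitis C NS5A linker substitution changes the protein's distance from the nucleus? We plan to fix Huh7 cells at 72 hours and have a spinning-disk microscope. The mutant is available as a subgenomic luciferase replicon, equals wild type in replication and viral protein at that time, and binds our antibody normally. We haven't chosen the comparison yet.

With any altered component, I first ask whether the whole system has slowed, since a general slowdown can masquerade as a specific effect. For weakly replicating NS5A mutants, that is the reason to image unrelated, equally weak replicons alongside. Labs report mixed results with such mutants, so each needs checking, and plasmid expression alone can mislead.

That explanation requires a shortfall in replication or protein, and yours has neither when you will image it. Wild type is already your matched control.

Electroporate the two replicons in parallel, with your usual background control, and stain them together at 72 hours. Pick positive cells at random, measure the shortest distance from each NS5A punctum to the nuclear edge, and summarize per cell. Then compare mutant directly with wild type across independent experiments.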